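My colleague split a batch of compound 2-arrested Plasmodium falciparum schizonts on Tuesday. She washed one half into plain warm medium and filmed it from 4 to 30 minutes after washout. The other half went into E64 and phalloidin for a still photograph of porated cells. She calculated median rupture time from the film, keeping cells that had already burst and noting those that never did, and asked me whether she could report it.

She can. The concern arises when times come from cells in E64, which can roughly double the wait for vacuole rupture and poration as well as blocking the final burst. Her times all came from the half in plain medium. The treated half supplied only a picture showing that poration occurs, which is a suitable use. Labs report mixed results on the delay, so check it side by side before ever timing treated cells. Her median stands as calculated.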